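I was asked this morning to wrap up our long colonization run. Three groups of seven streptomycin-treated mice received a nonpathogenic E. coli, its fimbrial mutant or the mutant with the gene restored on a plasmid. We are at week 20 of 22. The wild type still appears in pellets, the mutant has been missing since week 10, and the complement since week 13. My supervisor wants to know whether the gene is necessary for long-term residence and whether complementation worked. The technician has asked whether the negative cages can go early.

Those cages have to stay, because they hold the answer to both questions. Pellets tell me what is being shed. A strain can be missing from them for two or three months and still live in the gut, sometimes at ten to a hundred times the fecal detection limit. My mutant might have lost only one region, and my complement might look like wild type inside.

First, I will take all the mice to week 22 and collect a pellet from each just before necropsy.

Next, I will empty the proximal small intestine, ileum, cecum and colon into separate preweighed tubes, changing instruments to prevent carryover. I will weigh the contents, homogenize them in a known volume, dilute them and plate on the same selective agar as the pellets.

For each tube, CFU/g = colonies × dilution factor × suspension volume ÷ (plated volume × sample mass). Putting in one colony gives its detection limit. Scant contents raise that limit, so I must record it sample by sample.

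Then I will tabulate loads and the fraction of mice positive, and compare strains within each segment using Kruskal–Wallis followed by Dunn's tests.

I also need each mouse's last pellet lined up against its segments. Where they disagree, I will confirm colony identity, and verified internal positives become carriage without detectable shedding. If the complement's selection relies on its plasmid, I will check for plasmid loss using a chromosomal marker. Mice negative everywhere get reported as undetected at those sites and limits.

Complementation needs three answers, covering shedding duration, intestinal load and regional distribution. They may differ, and a nonsignificant test with seven mice will not prove equivalence.

I should not assume hidden carriage, since the evidence for it is limited and its cause unsettled. These plates will tell me about our strain. Without them, I could report only shedding duration, leaving final carriage and its rescue undetermined.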